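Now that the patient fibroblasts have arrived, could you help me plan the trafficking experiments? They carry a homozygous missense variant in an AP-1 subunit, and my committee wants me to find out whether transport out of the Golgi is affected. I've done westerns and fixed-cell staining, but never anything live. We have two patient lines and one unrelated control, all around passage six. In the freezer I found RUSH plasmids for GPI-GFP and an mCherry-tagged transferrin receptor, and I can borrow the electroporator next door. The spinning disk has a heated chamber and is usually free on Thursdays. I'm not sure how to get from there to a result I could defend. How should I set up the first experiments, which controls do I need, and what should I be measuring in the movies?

I'd compare Golgi exit of both RUSH reporters with and without nocodazole. When AP-1 fails, microtubule-dependent tubules can still drain apparently unsorted cargo, so exit may look normal. Transferrin receptor is the candidate AP-1 cargo, but GPI-GFP can be affected too. First check that each plasmid also encodes an ER hook.

Spend the first Thursday on control cells. Electroporate about half a million with 2 to 5 µg DNA on Tuesday or Wednesday, and plate on glass. Use DMEM, adding avidin if serum biotin causes leakage. At 37°C, add biotin to 40 µM and take short stacks at several positions every two minutes for two hours. Include a dish without biotin to check retention and bleaching. Give parallel dishes 10 µM nocodazole from four hours before release onwards. These are HeLa conditions, so confirm that your fibroblasts scatter their Golgi and still export.

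Measure background-subtracted Golgi fluorescence, including all scattered stacks, as a fraction of the whole cell, then extract time to peak and half-time of decline. Transferrin receptor recycles through nearby endosomes, so use a Golgi marker and emphasise the early decline. A larger patient-to-control half-time ratio in nocodazole suggests a masked defect, though not its size in normal traffic. Also film both reporters together every second or two without drug, since excess shared tubules suggest failed sorting.

Aim for 15 to 20 modestly expressing cells per line and condition on each of at least three days, with matched passages and blinded analysis, and compare daily means. One control can't distinguish the variant from donor variation, so obtain two more and rescue with the wild-type subunit. AP-1 siRNA in control cells, with and without nocodazole, will show whether the assay can detect a defect.

Meanwhile, freeze early stocks and stain for mannose 6-phosphate receptor, since AP-1 defects can alter retrieval from endosomes while leaving exit normal. If electroporation proves too harsh, use lentivirus.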